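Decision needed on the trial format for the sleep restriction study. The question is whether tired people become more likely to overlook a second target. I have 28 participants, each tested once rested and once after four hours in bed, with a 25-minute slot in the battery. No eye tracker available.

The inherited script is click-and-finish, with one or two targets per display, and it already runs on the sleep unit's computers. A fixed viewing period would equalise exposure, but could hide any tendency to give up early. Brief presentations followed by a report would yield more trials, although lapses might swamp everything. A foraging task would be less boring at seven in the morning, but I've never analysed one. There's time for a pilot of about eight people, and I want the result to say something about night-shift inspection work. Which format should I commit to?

Commit to click-and-finish. Deciding when to stop is part of real inspection work and may be exactly what tiredness changes. I'd set it up like this:

1. Aim for about 140 trials with a Done button and a 15-second cap. Use roughly 50 with a hard target, 50 with an easy and a hard target, 20 with an easy target and 20 with none.
2. Make sure the inherited script says "zero, one or two targets" and allows Done without a click. Without feedback, promising a target keeps people searching until their first find, which raises single-target accuracy and inflates the apparent second-target drop.
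3. Match the hard targets across single and dual displays. Your main test is whether the drop in their detection after finding the easy target grows with sleep restriction. Report both detection rates, since tiredness could move either.
4. Log every click and the time from the last find to Done. Earlier stopping suggests giving up, while long stalls and missed easy targets suggest lapses.
5. Counterbalance session order and two display sets, test at the same hour, and train people beforehand.
6. Use the pilot to get hard targets near 70% detection and confirm that everything fits with few timeouts. Simulate power too, since 28 people may miss a small interaction.

Fixed viewing is the better follow-up if you find earlier quitting and want to know whether enforced time cures it, or if the workplace is machine paced. Brief presentations suit questions about perception at a glance, and foraging suits jobs with many targets per image.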